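Can something be in place and still not show? In plant roots, blocking the cell's recycling system can erase the fluorescent spots made by certain proteins, although those proteins remain on membranes. They are probably spread too thinly to outshine the background. A spot demands clustering as well as arrival, and any test with two demands overlooks whatever meets only one.

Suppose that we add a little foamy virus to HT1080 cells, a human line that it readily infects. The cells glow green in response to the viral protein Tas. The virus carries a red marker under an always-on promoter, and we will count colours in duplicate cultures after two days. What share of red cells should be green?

Red reports arrival, like finding the plant protein on a membrane. Green, like the spot, demands more: the virus must begin making Tas from a weak genetic switch. Silent or defective copies don't, so counting green understates infection.

Half would be a natural guess, but the answer in this system is about one in ten. Tie the red marker to Tas instead, and most red cells are green, because the inactive majority has vanished from view. With the always-on marker, measure both fractions in a pilot and report each. If 1% of cells are red, plan on counting 400,000 to find 400 showing both colours.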